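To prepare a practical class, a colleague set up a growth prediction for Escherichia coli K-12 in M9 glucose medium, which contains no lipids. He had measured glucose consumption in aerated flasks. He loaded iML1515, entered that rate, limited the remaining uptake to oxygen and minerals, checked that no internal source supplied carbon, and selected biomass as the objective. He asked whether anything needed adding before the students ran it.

Most people would simply maximise biomass under those bounds, and here that is right. Extra reactions are needed when Recon3D 3.01 is grown without lipids: closing its triglyceride source strands the generic Rtotal groups, which must then be connected to real acyl-CoAs. He is using iML1515, which builds its phospholipids from explicit fatty acyl chains that it synthesises from glucose. There is no such gap to bridge. The class can run the model as it stands and compare the prediction with growth in the flasks.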